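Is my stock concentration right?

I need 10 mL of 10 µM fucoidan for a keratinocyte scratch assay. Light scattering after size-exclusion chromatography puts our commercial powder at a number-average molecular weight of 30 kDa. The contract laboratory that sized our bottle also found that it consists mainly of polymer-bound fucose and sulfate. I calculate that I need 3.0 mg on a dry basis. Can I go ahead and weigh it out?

Yes, you can. Multiplying 0.000010 mol/L by 0.010 L and 30,000 g/mol gives 3.0 mg.

That calculation misleads when nobody has established what a purchased powder contains, since even a product lacking fucoidan can yield a convincing molecular weight. Your contract laboratory has already confirmed fucose and sulfate in your own bottle, so there is nothing to repeat. Dissolve the powder, bring it to 10 mL, and record it as approximately 10 µM fucoidan, or 0.30 mg/mL, along with the lot number.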